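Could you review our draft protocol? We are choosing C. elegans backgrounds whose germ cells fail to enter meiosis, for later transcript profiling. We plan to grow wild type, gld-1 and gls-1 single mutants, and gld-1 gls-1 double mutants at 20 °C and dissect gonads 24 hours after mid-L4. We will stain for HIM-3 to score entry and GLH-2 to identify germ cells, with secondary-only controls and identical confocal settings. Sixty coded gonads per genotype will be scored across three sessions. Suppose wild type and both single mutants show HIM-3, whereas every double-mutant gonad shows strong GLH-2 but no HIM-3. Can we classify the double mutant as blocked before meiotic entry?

Your controls would make the absence of HIM-3 staining convincing. Strong GLH-2 shows that germ cells are present and accessible to antibody, the other genotypes show that the HIM-3 stain works, and sixty coded gonads across three sessions make sampling or scoring error unlikely.

The harder step is from absent HIM-3 to absent meiotic entry. HIM-3 is a chromosome axis component, and cells do not need it to enter meiosis: him-3 mutants reach prophase and then fail in pairing and synapsis. Your two genes both encode post-transcriptional regulators. GLD-1 binds many germline mRNAs, and GLS-1 works with the GLD-4 poly(A) polymerase to promote expression of its targets. Losing both could therefore prevent HIM-3 from accumulating in cells that have otherwise begun meiosis. I can't say that it does, but normal staining in the single mutants would not exclude it, because redundant control of HIM-3 expression predicts exactly the same pattern as redundant control of entry. GLH-2 cannot separate them, since it marks both mitotic and meiotic germ cells.

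Timing adds another ambiguity. Germ cells lacking GLD-1 can enter meiosis and then return to mitosis, so even a proliferating adult gonad does not show that entry never happened. If the double mutant reverts earlier, your single adult time point could miss it. In either case, you would profile cells with an abnormal or aborted meiotic program and interpret their transcripts as premeiotic.

You could call the double mutant HIM-3 negative, but the risk of misclassification is too substantial to call it blocked before entry. Before profiling, stain for an independent entry marker, such as SUN-1 phosphorylated on serine 8, read alongside DAPI morphology to exclude dividing nuclei, and do so at L4 as well as in adults. Accept the background only if meiotic nuclei are absent at both stages.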